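An assay misses real effects when its signal depends on an additional event that need not happen. Consider testing bacterial stickiness by letting a suspension settle. The cells must meet and build clumps heavy enough to sink. A surface protein can leave settling unchanged and still make cells cohere, as becomes apparent when they are spun into a pellet and its dispersal is timed.

**Worked case**

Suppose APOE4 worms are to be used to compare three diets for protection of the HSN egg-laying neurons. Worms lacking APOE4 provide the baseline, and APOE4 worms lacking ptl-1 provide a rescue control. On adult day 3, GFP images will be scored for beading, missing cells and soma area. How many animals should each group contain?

Sample size depends on what can register. Just as sticky bacteria must also sink, these injured neurons must also break down. They sometimes do by day 3, in step with dysfunction, but the consistency varies for unknown reasons. Where breakdown is rare, even a large experiment will show little damage to prevent, and a useful diet could be rejected.

Build the experiment around the proximal axon, between soma and vulval muscles. Its kinks, hooks and elongation mimic faulty guidance, but become commoner in adults and track both dysfunction and rescue. Drop soma area, which ptl-1 deletion itself alters.

Start with 80–100 animals per group, all sterilized with FUdR from mid-to-late L4, although small dietary effects may need more. Compare abnormal-path fractions by chi-squared test, and check that they rank the diets as internal hatching does in unsterilized siblings. Tabulate classical degeneration separately, verifying lost somas by differential interference contrast.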